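A hasty reader might dismiss the receptor US28 as unimportant because signalling persists after its band vanishes from a blot. In fact, traces of it signal strongly, probably because very little is needed to occupy the downstream machinery.

The same reader might call a trypanosome's mitochondrial ATPase intact because the parasite grows normally. Most of the enzyme can be missing, a loss exposed by blocking its fuel supply. Each output stays high on a fraction of normal activity.

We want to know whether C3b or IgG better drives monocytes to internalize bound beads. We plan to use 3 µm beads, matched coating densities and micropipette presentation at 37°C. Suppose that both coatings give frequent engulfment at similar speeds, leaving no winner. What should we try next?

The cells receive considerable help, and a response that is already near its limit cannot show which stimulus is stronger.

| Case | Reassuring output | What it may hide |
|---|---|---|
| Receptor | Strong signal | Little protein |
| Trypanosome | Normal growth | Little enzyme |
| Monocyte | Assisted engulfment | Weak opsonin |

With neutrophils, pipette delivery can erase the disadvantage that C3b beads show in suspension, possibly through longer contact or handling. For monocytes this is only a suspicion, but declaring the coatings equivalent would be premature.

Check by letting cells and beads mix freely, and use the pipette recordings only for mechanics. Shake ten beads per cell, tagged with an Atto647 oligonucleotide, for 10–25 minutes. Keep bead size, temperature and cell preparation unchanged, and titrate coatings below the uptake plateau. Chill, then quench external beads in half of each sample with 1 µM complementary quencher. Rank by quenched over unquenched mean cell fluorescence. A weaker opsonin should retain a smaller share.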